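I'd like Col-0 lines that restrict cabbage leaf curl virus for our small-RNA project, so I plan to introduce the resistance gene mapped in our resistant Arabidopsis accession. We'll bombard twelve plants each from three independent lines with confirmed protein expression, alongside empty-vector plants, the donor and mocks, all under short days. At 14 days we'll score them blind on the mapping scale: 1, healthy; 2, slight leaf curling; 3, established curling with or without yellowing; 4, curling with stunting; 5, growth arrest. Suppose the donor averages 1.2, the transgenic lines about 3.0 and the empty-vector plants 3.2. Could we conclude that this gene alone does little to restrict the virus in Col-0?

I want lines that restrict the virus, so I need to work out how much these scores say about viral accumulation.

Could the inoculation mislead me? Bombardment wounds leaves and delivers a heavy dose of DNA, which might overwhelm resistance. But the mocks cover wounding, and the donor stays nearly healthy under the same treatment. Short days affect development and symptom timing, but all the plants share them. The empty-vector plants cover general effects of the vector and selection, while three independent lines with confirmed protein make an unlucky insertion or silencing a poor explanation. Blind scoring takes care of my expectations.

That leaves the step where I turn each plant into a number. A score of 3 includes established curling with or without yellowing, so a green, curled plant with modest viral DNA and a yellow, curled plant full of it can score the same. Both my transgenics and my controls average in that broad category. Curling reflects disturbed leaf development and need not scale with viral load, so a severalfold reduction could leave it intact. The transgene might also affect leaf shape itself, though mocks of each line would reveal that. More plants would sharpen the means without recovering the information the scale discards.

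Does the donor's 1.2 rescue the inference? It shows that the scale detects nearly complete freedom from symptoms, which was enough for mapping. It doesn't show that the scale detects partial restriction, and that is a plausible outcome when I move one gene into another background.

I could say that the gene alone fails to reproduce the donor's symptom resistance at 14 days. Concluding that it does little to restrict the virus would carry a real risk of discarding useful lines. I'll measure viral DNA by qPCR, normalized to a host gene, in matched young systemic leaves from these same plants at 14 days, and judge restriction from that.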